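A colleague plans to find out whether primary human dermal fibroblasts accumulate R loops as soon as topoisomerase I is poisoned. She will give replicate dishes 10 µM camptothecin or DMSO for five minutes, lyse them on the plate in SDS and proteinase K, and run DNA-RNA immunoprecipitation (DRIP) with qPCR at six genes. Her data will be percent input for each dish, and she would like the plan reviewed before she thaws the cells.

The harvest needs changing. In human cell lines given this pulse, immediate lysis misses transient hybrid gains at selected loci and weakens stable ones. That isn't established for primary cells, so she should check for it in her fibroblasts.

She should lyse half the treated and vehicle dishes at once. The others get a PBS wash and 15 minutes in drug-free medium at 37°C before lysis. Both sets need her targets, a negative locus, a spike-in and RNase H controls. Potassium/SDS precipitation should confirm that topoisomerase I cleavage complexes fall to near baseline during recovery. If they don't, she should try the shortest interval that gets them there.

Hybrids may also grow during washout, so she should report the interval and avoid equating the recovered signal with the gain at five minutes.

If neither harvest shows gains, she should check the drug and loci. If all gains are equal or larger without recovery, her original plan stands for those genes. If recovery reproducibly increases any RNase H-sensitive gain, she should adopt it.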